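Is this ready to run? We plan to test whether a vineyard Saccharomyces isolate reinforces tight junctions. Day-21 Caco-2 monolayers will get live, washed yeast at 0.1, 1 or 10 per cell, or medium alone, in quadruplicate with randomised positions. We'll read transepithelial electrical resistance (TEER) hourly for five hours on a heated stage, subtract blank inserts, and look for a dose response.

Not quite. Every comparison is between your agent and less or none of it. Effects that any similar material would have will then look like its own speciality, and can scale with dose just as convincingly. Fly geneticists face this with Dachsous, a protein whose local expression appears to signal to distant cells. Similar unexplained shifts occur when its essential binding partner is missing.

In your system, yeast in general raise TEER for roughly six hours, often more at higher doses, possibly because they sediment and multiply. You could get a handsome curve from a strain that does nothing to junctions, or even opens them.

Since that rise proves neither reinforcement nor integrity, make tracer flux your primary measurement and include a harmless comparison species. Use TEER to qualify the monolayers, then add Lucifer Yellow apically at 1 mg/mL together with the yeast. Extend the run to at least seven hours, reading basal fluorescence initially and hourly. Express each increase as a percentage of the medium control's, and look for values reliably under 100.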